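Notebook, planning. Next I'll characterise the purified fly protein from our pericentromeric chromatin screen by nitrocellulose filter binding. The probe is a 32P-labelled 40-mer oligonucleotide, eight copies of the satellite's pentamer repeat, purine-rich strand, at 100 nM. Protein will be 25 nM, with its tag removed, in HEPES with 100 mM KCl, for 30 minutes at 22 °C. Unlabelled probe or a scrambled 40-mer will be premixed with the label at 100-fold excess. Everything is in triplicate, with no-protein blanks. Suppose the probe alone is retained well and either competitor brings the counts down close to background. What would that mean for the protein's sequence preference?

I'd be tempted to write down nonspecific binding, so I should check what each reagent can tell me. Could 10 µM competitor simply spoil retention? Nitrocellulose holds the protein, and free oligonucleotide mostly passes through at this salt, so that seems unlikely. The blanks cover probe sticking, and with the tag gone I needn't blame that for the binding.

The dose matters more. Probe already exceeds protein, and if binding is near saturation, a hundredfold excess of something that binds ten times more weakly would still remove about ninety percent of my counts. One such point can hide a respectable preference.

Then what have I actually scrambled? A purine-rich fly pentamer satellite most likely means AAGAG, giving me 24 As, 16 Gs and nothing else. With only two letters, shuffling destroys very little. Any five-base window has about a 3.5 percent chance of reading AAGAG, so across 36 windows I expect roughly one intact copy, plus several shifted versions and plenty of AAG and GAG. The whole thing also remains an unbroken purine tract. A protein that recognises a short GA word, or polypurine generally, could bind that control perfectly well while ignoring most other DNA. This is my biggest worry, because a selective protein could produce exactly the proposed result.

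My probe is also a lone strand, whereas the satellite in chromatin is mostly duplex. Whatever I conclude will apply to single-stranded DNA, though that doesn't explain away the competition.

I would therefore read the outcome as binding to the purine strand with sequence preference unresolved. I'm confident it couldn't establish indifference to sequence, although the protein may yet prove indifferent. I'll make two changes before running it. I'll add a mixed-base, unstructured 40-mer checked to lack repeat fragments and purine runs, and I'll titrate all three competitors from equimolar to hundredfold. If repeat and scramble both beat the mixed sequence, the preference is for purines or a short shared motif.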